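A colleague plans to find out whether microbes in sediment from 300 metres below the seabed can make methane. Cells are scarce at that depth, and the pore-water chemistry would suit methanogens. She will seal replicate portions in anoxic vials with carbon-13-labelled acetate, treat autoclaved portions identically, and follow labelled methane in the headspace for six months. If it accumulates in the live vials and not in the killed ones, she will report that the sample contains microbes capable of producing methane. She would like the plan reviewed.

Compare labelled methane in the live and killed vials over time, just as she proposes. The label ties the gas to the added acetate, and the killed vials show whether the sediment produces it without living cells. She should measure every vial at the start, keep sediment mass, headspace volume and temperature alike, and check that the difference between treatments exceeds the scatter among replicates.

Sparse cells and favourable chemistry would call for more care if the evidence were a 16S survey. Methanogen sequences turn up in DNA extraction blanks, and deleting published contaminant genera lets any unlisted organism through, wherever it came from. A claim of residence based on those reads would need blanks sequenced with the same reagent lots and archaea-detecting primers.

Her conclusion, however, rests on measured activity. She extracts no DNA and filters no taxon table, and stray DNA cannot convert acetate to methane. Sequencing blanks would add nothing to this test. Approve the plan, and have her report the capacity for methane production if only the live vials show it.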